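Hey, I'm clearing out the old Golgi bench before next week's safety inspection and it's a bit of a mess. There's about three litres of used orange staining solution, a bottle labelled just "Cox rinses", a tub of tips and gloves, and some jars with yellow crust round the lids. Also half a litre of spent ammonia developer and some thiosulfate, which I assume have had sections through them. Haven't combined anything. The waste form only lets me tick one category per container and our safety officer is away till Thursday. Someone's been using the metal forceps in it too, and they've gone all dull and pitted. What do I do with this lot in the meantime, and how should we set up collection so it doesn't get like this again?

Keep everything separate, put nothing down the sink or in the bin, and treat it all as mercury and chromium(VI) waste. That includes the ammonia and thiosulfate, since sections leach mercury into both. Closed, labelled and in trays, it can wait until Thursday.

Wear double nitrile gloves, goggles and a lab coat. Stand the bottles in plastic trays in a ventilated cabinet or working hood, away from acids and solvents, with the ammonia in its own tray. Don't open or scrape the crusty jars, as that is probably chromate and mercury salts and the dust is the main danger. Just bag them upright. Double-bag the tips and gloves, and bag the forceps as waste too, since mercuric chloride attacks metal and leaves mercury on it. Wipe the bench with damp disposable towels and add those to the solids.

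Label each container with "Hazardous waste", the likely contents, rough volume, date and your name, marking guesses as "presumed". On the form, I'd tick mercury if offered, otherwise toxic or heavy metal, and write in the rest, including corrosive for the ammonia. Email the list to your safety officer now and request collection before the inspection.

Do ask whether anyone used silver nitrate there, because old ammoniacal silver can become explosive. If the ammonia bottle might contain silver, or has a mirror or dark deposit, leave it untouched and call the safety office's cover today. Do the same for mercury beads or a leak.

From now on, keep four prelabelled containers in trays: stain plus rinses, ammonia, thiosulfate and solids. Any silver waste gets its own. Wipe bottle necks after pouring to prevent crusts, and book collection at three-quarters full or your site's time limit. Swap to plastic forceps and paintbrushes, keep a mercury spill kit nearby, and tape up a one-page guide naming who looks after the bench.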